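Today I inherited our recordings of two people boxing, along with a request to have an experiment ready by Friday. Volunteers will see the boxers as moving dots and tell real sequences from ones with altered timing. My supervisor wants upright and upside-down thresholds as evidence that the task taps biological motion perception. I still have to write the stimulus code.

My instinct is to slide whole limbs against each other, which feels configural. But intact limbs probably still look human, and I would get roughly equal thresholds either way up.

I need shoulder, elbow and wrist out of step, and likewise hip, knee and ankle. For duration S and strength k, I'll draw three offsets between −kS/2 and +kS/2, then deal that same trio to every limb's joints in a fresh order. Inversion should roughly double threshold k. The evidence is narrow, so I'll check against a version giving each limb one offset.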